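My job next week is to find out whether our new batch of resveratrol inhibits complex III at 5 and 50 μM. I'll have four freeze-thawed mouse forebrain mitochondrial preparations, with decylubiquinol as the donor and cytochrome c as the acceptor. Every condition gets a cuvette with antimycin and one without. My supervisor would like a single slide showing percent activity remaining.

I should put the total and antimycin-insensitive rates on that slide beside their difference, all in nmol/min/mg. Calculated activity drops at 50 μM resveratrol, apparently because the background rises with no fall in the total, and a percentage would hide that. I'll compare each rate with its own preparation's vehicle to see which moved. If the total falls over a steady background, I can say that supports inhibition. If the background climbs as the difference shrinks, I'll show both changes and ask for an independent measurement before we rule inhibition in or out.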